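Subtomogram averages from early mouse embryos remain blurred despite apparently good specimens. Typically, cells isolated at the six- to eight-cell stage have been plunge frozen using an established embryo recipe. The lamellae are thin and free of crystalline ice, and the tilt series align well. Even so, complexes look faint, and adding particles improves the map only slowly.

A likely cause is surplus cryoprotectant, which makes protein harder to distinguish from solvent and degrades particle alignment. Ice inspection detects only a shortage. Check whether the recipe calls for 7.5% each of DMSO and ethylene glycol, the intact-embryo dose, which is about triple the requirement of these cells.

To correct it, hold fresh blastomeres for 3 minutes in KSOM containing 1.75% of each, then for 3 minutes in 2.33% of each, and plunge from that solution. Expect reliable vitrification at 2.33% and incomplete vitrification at 1.75%. With different equipment, work down through concentrations spanning 2.33% until crystals appear, then return to the last dependable level. If only clustered cells contain crystals, improve their spacing before raising the dose.

Judge the change using tomograms of similar thickness and defocus, and averages with equal particle counts. How much resolution the reduction yields by itself is not known.

This dose should not be assumed adequate for oocytes, zygotes or larger blastomeres. Experiments on cell contacts still require intact embryos and their full dose.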